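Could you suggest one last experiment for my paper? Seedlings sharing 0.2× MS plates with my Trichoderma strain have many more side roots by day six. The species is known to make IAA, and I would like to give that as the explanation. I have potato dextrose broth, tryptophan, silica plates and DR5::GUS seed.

Most people would confirm IAA in broth, but a producer there can make none detectable in dilute MS, even with tryptophan and while still branching roots. Grow yours in both broth and liquid plate medium, each with and without 10 mM tryptophan. Separate the extracts on silica and stain with van Urk–Salkowski reagent. Other metabolites travel with IAA, so require matching position and colour, strengthening with tryptophan, and DR5::GUS activation by the extract. If only broth passes, report your explanation as unsupported, though trace or root-induced production remains possible.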